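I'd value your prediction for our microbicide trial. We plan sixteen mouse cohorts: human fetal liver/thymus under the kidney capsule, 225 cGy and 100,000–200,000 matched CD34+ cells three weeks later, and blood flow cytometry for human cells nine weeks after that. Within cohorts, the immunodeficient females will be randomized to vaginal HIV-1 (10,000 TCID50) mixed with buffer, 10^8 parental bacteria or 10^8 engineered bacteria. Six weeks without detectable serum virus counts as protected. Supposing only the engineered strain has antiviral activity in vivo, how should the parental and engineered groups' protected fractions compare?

Let's start with what a vaginal challenge assumes. It was built around hosts with susceptible CD4 cells in the genital mucosa, and enough elsewhere to produce viraemia. Our mice only have those if the graft supplies them. Fetal liver and thymus plus matched CD34+ cells is the established way to achieve that, and twelve weeks after implantation is a reasonable time to check.

Could poorly engrafted cohorts still look protected whatever we give them? Yes, and blood is an imperfect guide to the mucosa. But we randomize within cohorts, so those mice fall into all three arms, narrowing the gap without favouring either strain. To erase it, most mice would have to be uninfectable. That is unlikely across sixteen cohorts made this way, and both our flow results and the buffer arm would expose it. We can set a human CD4 T-cell threshold before randomizing.

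Could six weeks miss infections? Untreated vaginal infection in these mice usually reaches the blood within a few weeks, so we should miss few.

We therefore expect a higher protected fraction with the engineered strain, by a margin that depends on its potency. The parental group should resemble buffer, with probably a minority scoring as protected because a single challenge doesn't always take.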